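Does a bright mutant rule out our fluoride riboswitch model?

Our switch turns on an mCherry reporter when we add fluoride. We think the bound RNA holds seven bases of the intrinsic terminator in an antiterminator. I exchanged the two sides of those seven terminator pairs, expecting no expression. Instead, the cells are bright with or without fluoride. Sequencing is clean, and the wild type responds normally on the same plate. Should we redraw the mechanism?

Not yet, because you haven't shown that the new hairpin terminates. Flipping pairs preserves complementarity, GC content and the U-tract, but as few as four flips at the loop end can still let polymerase through. That would make your cells bright even if the model were right. The cause is unsettled, and a good predicted folding energy doesn't exclude it.

Here is how to find out.

1. List the terminator pairs whose 5′ bases also belong to the proposed antiterminator.

2. Make two cumulative series, one starting at the loop end of that stretch and one at the opposite end. Add a single flip each time. There may be only two or three useful steps, so don't skip any.

3. Give every mutant, including your current one, a partner construct lacking the aptamer and the antiterminator's upstream strand. Do the same for wild type. This is the control that matters most, since it tests the hairpin with nothing competing. A disrupted U-tract cannot explain your bright cells.

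4. Read the full switches with and without fluoride, together with the partners. Calculate readthrough as (F − B)/(C − B), where F is the partner's fluorescence, B is cellular background and C comes from a matched reporter with no terminator.

5. Keep the mutants whose readthrough is near wild type, considering both replicate scatter and the size of the fluoride response.

If a retained mutant is dim in both conditions, it supports your antiterminator. Use the smallest such mutants, and check that both series agree. If your seven-flip partner leaks, you damaged the terminator and have no reason to redraw anything. If it terminates normally, look for an unintended fold involving upstream RNA.

The flip counts rest on thin evidence, so your controls must set the limit. Should no mutant shut off with its terminator intact, change the antiterminator's upstream strand wherever fluoride binding allows.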